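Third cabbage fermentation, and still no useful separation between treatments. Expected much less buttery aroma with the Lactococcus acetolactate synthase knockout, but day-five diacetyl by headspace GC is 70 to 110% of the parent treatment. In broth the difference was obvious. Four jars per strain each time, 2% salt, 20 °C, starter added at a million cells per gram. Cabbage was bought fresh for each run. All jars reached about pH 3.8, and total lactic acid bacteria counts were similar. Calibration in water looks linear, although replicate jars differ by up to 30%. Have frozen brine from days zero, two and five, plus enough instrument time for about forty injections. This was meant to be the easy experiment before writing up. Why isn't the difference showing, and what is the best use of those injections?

Most likely the cabbage's own bacteria take over. Native Leuconostoc and lactobacilli can make or remove diacetyl, while Lactococcus fades as the pH approaches 4. Similar total counts and acidity don't show that your starter established. Day five may also miss an early difference, as diacetyl gets reduced to acetoin. Finally, water standards can misrepresent brine, and headspace heating converts acetolactate to diacetyl.

Spend eight injections on pooled brine, unspiked and at three spike levels in duplicate, to check recovery and precision. If duplicates disagree badly, fix the method first. Otherwise, run all eight day-two jars from one fermentation, two day-zero samples, and two blanks or check standards. If the strains separate, use the remaining twenty on day two from the other runs, if saved, plus checks. If they don't, keep them for a better experiment.

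Before making more jars, run qPCR on the frozen brines for Lactococcus and the knockout junction. Little increase by day two suggests poor establishment, though dead cells' DNA can hide a later decline.

The fallback is filter-sterilized cabbage juice with 2% salt, comparing parent, knockout and uninoculated treatments in triplicate at 24 and 48 hours, which takes eighteen injections. Separation there would give you a reportable result: the gene matters in cabbage juice, but has no detectable day-five effect in the mixed fermentation.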